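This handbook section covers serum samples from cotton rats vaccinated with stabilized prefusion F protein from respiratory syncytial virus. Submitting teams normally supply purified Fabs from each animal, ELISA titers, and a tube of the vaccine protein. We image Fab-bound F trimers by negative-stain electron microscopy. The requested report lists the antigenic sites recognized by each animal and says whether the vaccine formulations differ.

The customary procedure uses only the supplied vaccine protein, and it can undercount sites. Minor responses may fail to form a visible class, even across a whole group. A related trimer can reveal them, possibly because it sheds strain-specific binders while keeping conserved sites. Steps 2 and 4 matter most.

1. Select a second stable prefusion trimer from a strain the animals never received. Confirm that it conserves the sites of interest and binds the sera in ELISA, because a probe without cross-reactivity adds little.
2. Divide every animal's Fabs between the two trimers in separate tubes. Retain the vaccine protein because strain-specific responses may appear only there. Start with 15 µg trimer and 0.5–1 mg Fab overnight, followed by size exclusion.
3. Use the same conditions and similar particle counts across groups, so that unequal sampling does not resemble a vaccine effect. Record trimer disassembly, which can reduce what is detectable.
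4. Score sites by animal and probe, then take each animal's union. This is its minimum repertoire, since either map may be incomplete.
5. Compare formulations on each probe and on the union. A gap that closes with the second probe may reflect dominance or detectability rather than failure to elicit antibodies.
6. If a serum is known to neutralize another strain, map it on that strain's F too, since the responsible antibodies may show there. Treat assignments as provisional until functionally tested.
7. Check important negatives by competition or epitope-mutant binding, and word them as "not detected with these probes." Consider a third trimer if the second added sites, because the list may still be growing.

Support for this practice is limited and comes from HIV Env. To check its value for F, repeat the vaccine-protein complex and see whether resampling alone recovers the extra sites.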